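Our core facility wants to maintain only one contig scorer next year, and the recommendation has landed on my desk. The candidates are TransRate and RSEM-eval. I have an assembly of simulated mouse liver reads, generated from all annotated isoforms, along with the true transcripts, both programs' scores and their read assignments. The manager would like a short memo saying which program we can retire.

The memo depends on whether either scorer really follows accuracy better, and one correlation apiece may not tell me. With so many isoforms, I expect some contigs to sit inside longer ones. Probabilistic assignment can leave these without reads, so they get bottom scores despite correct sequence. That is a fair verdict on redundancy, but alignment accuracy ignores redundancy. Those rows alone could decide which program we retire.

My plan is as follows.

1. I will pair contigs with transcripts by reciprocal best alignment and compute F = 2PR/(P + R). P is correct bases per contig base, and R is correct bases per transcript base. Unpaired contigs get their own tally, since they are not necessarily wrong.

2. I will plot each score against F, looking for a bottom band that reaches high accuracy.

3. I will flag TransRate's minimum and, provisionally, RSEM-eval impact scores of zero or less, checking that cutoff against assigned reads. Any clamping is for the figures only.

4. I will verify that accurate flagged contigs are nearly readless and contained in others, because real misassemblies also score badly.

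5. I will calculate both Spearman correlations over all paired contigs, with average ranks for ties.

6. I will drop anything either program flagged and recalculate both on the identical remaining rows.

7. I will tabulate the analyses together, each with its contig count, correlations, and difference with a paired bootstrap interval. The flagging rules and each program's flag count go underneath.

The full result describes what our users receive, and the filtered one describes grading among supported contigs. The latter cannot stand alone, because the tested scores chose its rows.

If both favor the same program, I can recommend it for assemblies like this one. If they disagree, the memo will say that the ranking hinges on bottom-scored contigs and gives no overall winner to justify retiring the other.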